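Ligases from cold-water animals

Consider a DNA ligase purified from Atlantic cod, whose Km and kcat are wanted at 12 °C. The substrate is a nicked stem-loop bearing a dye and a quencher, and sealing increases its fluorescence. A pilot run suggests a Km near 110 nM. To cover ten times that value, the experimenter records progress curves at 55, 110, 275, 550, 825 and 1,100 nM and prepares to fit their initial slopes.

Four of these six concentrations lie near or above 300 nM, where a beacon's fluorescence may lag behind sealing. Fitting delayed traces would tend to underestimate both constants. The boundary is only tentatively known, so look for lags in the high wells. Place about eight points below it, from 10 to 225 nM, and fit v = Vmax[S]/(Km + [S]), accepting that kcat = Vmax/[E] will be extrapolated. Before attributing any downturn to substrate inhibition, confirm on a urea gel that early product amounts from quencher-free substrate also decline.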